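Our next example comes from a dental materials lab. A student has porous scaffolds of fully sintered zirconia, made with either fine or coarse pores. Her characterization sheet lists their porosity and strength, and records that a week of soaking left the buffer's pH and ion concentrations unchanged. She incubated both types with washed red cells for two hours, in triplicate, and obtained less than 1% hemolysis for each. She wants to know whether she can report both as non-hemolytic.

Before accepting a two-hour result, ask whether the material will go on changing the liquid after you stop watching. Calcium magnesium silicates and other ceramics that dissolve or exchange ions do just that. They can all pass at one hour and then cause heavy, very unequal lysis by the next day. For them, you measure at both 1 and 24 hours, with separate controls for each time.

Now look at her sheet. Zirconia is essentially inert, and the buffer was the same after a week. There is no drifting chemistry for a short assay to miss, so the usual test is the right one. We need only confirm that she carried it out properly.

First, she should have put equal scaffold masses into equal volumes of the same washed red cell suspension, using three tubes per type and ideally several donors. Second, she needs cells in saline as the negative control, the same quantity of cells lysed in water as the positive control, and scaffolds in cell-free buffer as blanks. Third, all the tubes spend the same two hours at 37 °C. Fourth, she pellets the cells and spins the supernatant again to remove any ceramic dust. Fifth, she reads absorbance at 541 nm, subtracts the reading at 700 nm, and subtracts the matching blank. Call that A. Finally, she calculates percent hemolysis as 100 × (A_sample − A_negative)/(A_positive − A_negative).

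By convention, a value under 2% is non-hemolytic and a value over 5% is hemolytic. Provided that her saline supernatant stayed nearly colorless and her water control lysed fully, both scaffolds pass. She should write that both were non-hemolytic in a two-hour assay, state the loading she used, and move on to her next experiment.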